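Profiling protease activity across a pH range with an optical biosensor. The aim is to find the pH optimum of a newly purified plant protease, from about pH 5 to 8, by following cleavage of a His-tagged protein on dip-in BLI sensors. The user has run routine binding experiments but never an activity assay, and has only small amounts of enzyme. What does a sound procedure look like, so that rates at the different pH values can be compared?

Use a capture method that holds across the whole range. In tubes, His tags leach from Ni-NTA below about pH 6, which could create a false acidic optimum. Running the final wash and digestion in a 4 µL drop holder can essentially stop this near pH 5.5, probably through rebinding, but may fail at pH 5. Try enzyme-free drops at pH 5 first. If they fall, or you have no drop holder, lightly biotinylate the substrate and use streptavidin sensors throughout.

1. Prepare one mixed buffer, such as 25 mM each of acetate, MES and HEPES, in half-unit pH steps. Match ionic strength with NaCl and add 0.02% Tween 20, plus reductant for a cysteine protease.
2. Load a fresh, hydrated sensor for each run to the same height, always at the same pH. Wash at the test pH for 60 seconds in a tube, then 30 seconds in a drop.
3. At pH 6.5, try 1, 10 and 100 nM enzyme and choose a level where rate is proportional to concentration.
4. Dilute enzyme from stock just before each run and record up to three to five minutes. Drops also save enzyme, but keep runs short and use them at every pH.
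5. Run triplicates in random order at constant temperature, with an enzyme-free blank at every pH.
6. Divide initial slopes by loading height, subtract the matching blank, and plot against pH.

Check the peak and both extremes with a solution digest on SDS-PAGE, since pH also affects substrate folding and enzyme adsorption. To distinguish low activity from instability, preincubate enzyme at each extreme and assay it at the optimum.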